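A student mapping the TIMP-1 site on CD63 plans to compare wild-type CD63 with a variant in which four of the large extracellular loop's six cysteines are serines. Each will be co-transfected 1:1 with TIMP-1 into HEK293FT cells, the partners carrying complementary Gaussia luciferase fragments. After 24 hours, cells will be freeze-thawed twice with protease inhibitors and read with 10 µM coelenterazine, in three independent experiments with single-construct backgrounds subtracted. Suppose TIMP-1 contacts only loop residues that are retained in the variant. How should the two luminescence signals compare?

The first thing I'd consider is what the serines do besides changing four side chains. The six cysteines form three disulfides that hold CD63's large loop in shape. Replacing four leaves at most one native disulfide, and possibly two unpaired thiols. TIMP-1's contact residues can therefore all be present without forming a binding surface. The variant is also likely to suffer some ER retention, aggregation or degradation during the 24 hours of expression. For this not to matter, TIMP-1 would have to recognise a largely shape-independent segment, and the variant would have to accumulate normally. Neither is a safe assumption after losing at least two structural bonds.

The handling won't correct this. Protease inhibitors added at harvest cannot restore protein already degraded, equal DNA does not ensure equal folded protein, and single-construct backgrounds correct for neither. Freeze-thawing and coelenterazine should otherwise treat the two samples similarly.

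The luciferase fragments also impose a constraint. Both CD63 termini are cytosolic, whereas TIMP-1 is luminal or extracellular. A terminal CD63 tag would sit across the membrane from loop-bound TIMP-1, and freeze-thawing ruptures membranes without dissolving them. Any signal could then largely reflect incidental association after lysis. You haven't given the tag position, so check this, as it could obscure a real difference.

Assuming the assay reports loop binding, I would expect the variant to give a lower signal than wild type, possibly much lower, even though every contact residue is retained. The size of the drop can't be predicted, and it would not show that TIMP-1 touches those cysteines. Have the student measure total and surface CD63, using a tag for abundance and a conformation-sensitive antibody for folding, and include an unrelated membrane protein as a negative partner. For mapping, keep all six cysteines and mutate exposed loop residues instead.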